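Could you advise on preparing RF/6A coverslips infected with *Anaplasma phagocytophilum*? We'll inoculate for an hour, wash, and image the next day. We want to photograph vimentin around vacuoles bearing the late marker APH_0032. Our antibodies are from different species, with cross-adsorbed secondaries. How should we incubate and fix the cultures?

Antibody cross-reaction is the usual concern, but your choice of species and secondaries covers it.

A single next-day sample can miss an early state that turnover has erased. Low oxygen's early suppression of interferon in natural killer cells even reverses within a week, probably because control cells divide and lose output. Likewise, these vacuoles begin emptying at about 18 h, making 26 h titers about fourfold low unless chloramphenicol is added at 16 h.

But that harms only someone who needs the early state. You want APH_0032-positive vacuoles, which develop as untreated infection proceeds and which arrested cultures lack. Keep the cells in ordinary antibiotic-free medium at 37°C, fix with paraformaldehyde at about 26 h, and stain for both proteins.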